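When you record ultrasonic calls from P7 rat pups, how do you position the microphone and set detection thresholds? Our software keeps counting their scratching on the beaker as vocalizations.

Start with the microphone 10 to 15 cm above the pup, pointing down. Scratching is best fixed at source, so replace the bare beaker with a dish lined with a soft silicone mat.

- Sample at 250 kHz or more, with gain set to avoid clipping.
- Detect from about 30 to 100 kHz, as most calls fall near 40 kHz.
- Try a threshold 10 dB above background, a 10 ms minimum duration and a 20 ms hold time.
- Add an entropy or tonality filter, because calls are narrow whistles and scratches are broadband vertical smears. DeepSqueak is useful if that fails.

Check against a few hand-scored recordings, then lock the settings. Keep temperature constant too, since cooling strongly increases calling.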